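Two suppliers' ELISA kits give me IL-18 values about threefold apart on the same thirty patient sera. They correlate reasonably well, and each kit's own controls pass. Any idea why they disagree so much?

My best bet is different calibration. Good correlation with a steady threefold offset usually means the suppliers' recombinant standards differ in assigned value or immunoreactivity. Each kit's controls are assigned against its own standard, so both can pass while disagreeing.

Two other causes are worth considering:

- The kits may see different forms of IL-18. A substantial share circulates bound to IL-18 binding protein (IL-18BP), which masks some epitopes, and antibody pairs also vary in their recognition of pro-IL-18. Ask both suppliers what they have tested.
- Serum may suppress the signal in one kit, which more dilution usually fixes. Heterophilic antibodies or rheumatoid factor tend instead to inflate individual samples, so retest outliers with a blocker.

Start by plotting the ratio between kits against the mean concentration for each patient. A flat ratio suggests calibration, a trend suggests nonlinearity, and scatter between patients suggests IL-18BP or interference. Check the dilution factors too, including whether either protocol already accounts for an in-well dilution.

Then run these on one plate per kit:

- Measure each kit's standard as an unknown in the other, ideally alongside the WHO IL-18 reference reagent from NIBSC. The same threefold gap points to calibration.
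- Dilute three or four sera through a twofold series. Corrected values that rise and converge indicate matrix interference or dissociating complexes.
- Preincubate a mid-range standard for an hour with and without recombinant IL-18BP at around 10 and 100 ng/mL. A kit that loses signal favours free IL-18.

Use aliquots with the same freeze-thaw history throughout.

If it is calibration, either kit is fine for comparing groups, and you can normalise to the common reference. If it is IL-18BP, choose according to whether you need total or free IL-18. If it stays unresolved, keep the kit with better dilution linearity and spike recovery. Use that one for the whole study, with a pooled serum on every plate, and avoid borrowing cut-offs established with another assay.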